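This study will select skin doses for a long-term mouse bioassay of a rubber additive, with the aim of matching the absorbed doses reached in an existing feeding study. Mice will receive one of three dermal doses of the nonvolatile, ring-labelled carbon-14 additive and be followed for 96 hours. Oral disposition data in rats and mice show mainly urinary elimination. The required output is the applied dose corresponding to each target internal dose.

Applied dose will equal target internal dose divided by F, the fraction absorbed at the relevant dose level. F will include exhaled label. Omitting a quarter of absorbed label would set the bioassay dose a third too high. Neither oral dataset limits CO₂ production after skin application, and ring labelling does not prevent it. Because supporting evidence is limited, exhalation will be measured at every level, including the lowest.

Mice will be housed singly in sealed, flow-through glass chambers with dose sites guarded. Outflow will cross two isopropanol and then two 1 N sodium hydroxide traps on ice. These will be replaced at 4, 8, 12 and 24 hours, then daily, and counted individually. Breakthrough will prompt more frequent changes.

F = (urine + cage rinse + feces + gut contents + tissues + carcass + CO₂ + exhaled volatiles)/applied activity.

Washed site skin will be tabulated separately as potentially absorbable. Recovery should be 90–110%, and any shortfall will also be compared with F. Animals lacking valid air collections will provide lower bounds only and will not determine dose selection.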